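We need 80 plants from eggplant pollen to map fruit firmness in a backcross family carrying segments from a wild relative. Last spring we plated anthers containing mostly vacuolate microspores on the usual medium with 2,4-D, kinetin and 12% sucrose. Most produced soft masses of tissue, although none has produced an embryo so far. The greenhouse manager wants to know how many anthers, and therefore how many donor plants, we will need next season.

Well-staged anthers that proliferate without forming embryos point to the induction medium. That matters because of how a plant count arises.

Each anther yields an average of y normal embryos, and a fraction s survive to become acclimatised plants. N anthers therefore give N × y × s plants, so N = 80/(y × s). However, y belongs to the genotype and medium together. If your medium steers this family into callus, y stays near zero and no practical N suffices.

First try to raise y. Compare your medium with 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, using three replicates of 15 anthers per donor genotype on each. Incubate for eight dark days at 35 °C, then at 25 °C with 16-hour days. Direct embryos can appear within a month, though this is known from just one family.

Count only normal embryos. Assuming y = 0.5 and s = 0.4, you need 400 anthers. Substitute your pilot yield, allow extra for chromosome doubling losses, and confirm microspore origin with markers before mapping.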